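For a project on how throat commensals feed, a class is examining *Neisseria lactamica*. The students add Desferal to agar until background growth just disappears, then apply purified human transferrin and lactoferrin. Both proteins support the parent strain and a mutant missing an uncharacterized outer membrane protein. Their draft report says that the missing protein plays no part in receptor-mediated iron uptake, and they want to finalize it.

**1. Do the plates support the draft?**

They do not yet support it. Bare background shows that the agar alone supplies too little iron, but it does not reveal how cells obtain iron under a concentrated drop of protein. Transferrin probably sheds some iron that other transporters collect, and purifying it does not reliably prevent such growth. A mutant with a completely disabled receptor pathway could therefore look normal.

**2. How should the class repeat the work?**

The most important addition is a known receptor-null strain for each protein. The students should test these and the parent on a Desferal series, initially 10–50 µg/ml. Each plate receives 100 µl of log-phase culture diluted to OD600 0.05, without prior iron starvation. They then place 5 µl of 50 mg/ml iron-loaded protein directly on the agar, with separate drops of buffer and non-host transferrin.

A concentration is usable only if the receptor-null strain fails while the parent grows vigorously. The usable range may differ between the proteins because lactoferrin grips iron more tightly. These starting amounts come from *Moraxella catarrhalis* on one medium, so the class should shift the series if no level qualifies.

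Next, they test their mutant on both proteins at the lowest and highest usable levels, including the receptor controls every time. They suspend each patch in 1 ml of buffered saline and measure OD600, with five or six replicates.

**3. How should they read the new plates?**

If a receptor control grows on its protein, they must repeat with more chelator. If it fails and their mutant grows normally throughout, the gene is dispensable under those conditions. Failure throughout on just one protein suggests a specific requirement. Failure only at the highest level, or weakness on both proteins, points toward an indirect contribution, because severe restriction can make a helper seem indispensable. Complementation and double mutants should be used to check either interpretation.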